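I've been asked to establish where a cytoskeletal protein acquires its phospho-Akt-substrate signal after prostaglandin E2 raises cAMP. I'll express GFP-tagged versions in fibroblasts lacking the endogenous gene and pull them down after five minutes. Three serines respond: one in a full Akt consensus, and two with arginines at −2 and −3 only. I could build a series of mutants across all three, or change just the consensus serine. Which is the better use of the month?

Leftover signal from the cells' own copy would be the usual worry, but these cells have none.

What bothers me is that the shorter route lets a yes-or-no definition decide what I examine. If real instances can occur without the defining mark, my count can only come out low. It reminds me of fishing records in which a port visit counts only if the boat transmits from inside the harbour. Silent visits vanish, and two trips become one.

My silent visits would be the two serines with incomplete motifs. I'd expect a blank lane from the single mutant, probably get a band, and be tempted to conclude that I had mutated an unphosphorylated residue. That wouldn't follow at all.

The fact I need is that this kind of antibody can recognise PKA-type sites despite their missing −5 arginine. One perfect match therefore doesn't mean one detected site, and the band will probably need combined substitutions to disappear. I'll build the series: three singles, three doubles and the triple. Each goes beside wild type, treated and untreated, with phospho-signal divided by recovered GFP protein. I'll compare the induced increases, look for the combination that reaches background, and check that it still localises and functions normally.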